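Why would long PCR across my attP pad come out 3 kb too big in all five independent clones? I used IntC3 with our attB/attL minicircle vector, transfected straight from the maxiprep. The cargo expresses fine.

Most likely the whole plasmid integrated, and the extra 3 kb is backbone. An ordinary maxiprep contains the parental vector, and IntC3 tends to join its attL, rather than attB, to attP without first making a minicircle. The cargo can still express normally.

- Check that your backbone is about 3 kb, then run ori or resistance gene PCR with untransfected pad cells as a control. Nanopore sequence your long amplicon and compare it with maps of the donor opened at each site. Expect attP and attL junctions, with attB unused inside.
- Next time, make the minicircle first, in vitro or in an inducible integrase strain. Cut with a backbone-only enzyme, remove linear DNA with exonuclease, and check purity before transfecting.
- Screen new clones for both junctions and absence of backbone.

If bacterial DNA is acceptable, your existing clones may be usable, but watch for silencing over passages.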